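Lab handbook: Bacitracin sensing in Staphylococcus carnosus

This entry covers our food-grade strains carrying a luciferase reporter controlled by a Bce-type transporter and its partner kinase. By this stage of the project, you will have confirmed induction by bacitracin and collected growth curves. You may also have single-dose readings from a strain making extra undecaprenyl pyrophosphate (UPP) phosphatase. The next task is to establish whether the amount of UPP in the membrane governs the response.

Base your conclusion on a drug-specific shift in the half-maximal dose (EC50). Extra phosphatase can remove about half the signal nonspecifically despite normal growth and viability, so log dimming alone as inconclusive. Steps 1, 4 and 5 matter most.

1. Delete the main UPP phosphatase, because a UPP surplus may be easier to interpret than a shortage. If a pathway model is available, use it to pick a change that spares neighboring intermediates.

2. Run complete subinhibitory dose series, reaching the plateau if possible, because one dose cannot separate sensitivity from output. Include drug-free wells to see whether UPP alone signals. Record luminescence per OD at an early steady state, trying 30 minutes first.

3. Compare raw plateaus, since scaling will hide them. Then set each strain's minimum to 0 and maximum to 100.

4. Fit y = 100/(1 + (EC50/dose)^h), where h is the slope. Test one shared EC50 against separate values with an extra sum-of-squares F test. More UPP should lower EC50, because less drug then forms the same amount of complex.

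5. Repeat with a drug that activates this sensor through another target, and with a related sensor. These expose general effects. Growth checks cannot substitute, nor can an inactive enzyme, since catalysis may itself disturb the pathway.

6. Complement the deletion to exclude unrelated mutations. If the sensor controls its own production, retest it under an independent promoter to exclude feedback.

7. Report target dependence when EC50 moves while curve shape and controls hold. Report a general effect when plateaus fall for controls too and scaled curves overlap. Neither proves binding, and light reflects transport only where signaling is known to track it.

The supporting evidence comes from Bacillus subtilis with modeled UPP pools, and other labs report mixed outcomes. Validate the procedure in our strains, measuring UPP if you can, because some pools resist manipulation.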